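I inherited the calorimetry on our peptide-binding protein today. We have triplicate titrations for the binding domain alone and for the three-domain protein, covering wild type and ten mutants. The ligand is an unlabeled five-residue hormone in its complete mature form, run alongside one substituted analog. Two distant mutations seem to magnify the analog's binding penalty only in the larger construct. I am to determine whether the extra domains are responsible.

A coupling is a property of everything in the complex, so I should check what was in the syringe. With a dye-tagged snippet of a larger partner, strong distant couplings can disappear once native flanks are restored, even at similar affinity. In that case I would need longer peptides before assigning anything to the extra domains.

Our five residues are the entire hormone, though, and they carry no label. There are no missing flanks to restore and no dye to move. I can go straight to comparing constructs.

For each mutant I'll calculate RT ln[(Kp × Kl)/(Kw × Kpl)], where the dissociation constants refer to mutant protein with hormone (p), wild type with analog (l), the unmodified pair (w), and mutant with analog (pl). My legend will say that negative means greater than additive loss of binding.

Then I'll subtract the single-domain value from the three-domain value and carry the triplicate errors through. If those two sites stand clear of the uncertainty, I'll report that the extra domains change their coupling to the substituted hormone position.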